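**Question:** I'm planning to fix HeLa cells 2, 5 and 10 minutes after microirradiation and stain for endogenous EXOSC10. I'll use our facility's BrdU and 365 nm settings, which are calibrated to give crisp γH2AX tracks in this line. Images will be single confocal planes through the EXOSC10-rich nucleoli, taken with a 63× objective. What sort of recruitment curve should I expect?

**Best answer:** The usual first worry is too little damage, but your settings are already calibrated for these cells.

More relevant is that your protein begins the experiment densely parked away from most of the track. Against so bright a source, a small arrival is difficult to detect, and the number of molecules free to arrive is probably low as well.

Expect strong nucleoli and a low, possibly flat curve. You might read that as late or absent recruitment when the stripes are simply too faint to score.

Disperse EXOSC10 into the nucleoplasm by giving each dish 40 nM actinomycin D for the hour before irradiation. Hold to that dose, which favours RNA polymerase I, because blocking polymerase II as well impairs recruitment. I can't predict your early points, and their timing may differ from that in untreated cells. Add a 30-minute dish, since that is when pretreated cells are known to show clear stripes.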